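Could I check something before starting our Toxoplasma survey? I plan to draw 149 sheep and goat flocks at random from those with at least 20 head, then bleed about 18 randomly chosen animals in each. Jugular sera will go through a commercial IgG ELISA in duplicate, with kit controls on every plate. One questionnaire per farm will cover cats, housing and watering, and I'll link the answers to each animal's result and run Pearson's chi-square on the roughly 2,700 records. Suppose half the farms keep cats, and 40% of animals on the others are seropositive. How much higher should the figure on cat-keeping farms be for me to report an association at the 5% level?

Pearson's test would treat these records as about 1,340 independent animals per group. Near 40% prevalence, the standard error of the difference would be about 1.9 percentage points, so roughly 44% on cat-keeping farms would appear significant.

However, cats are a property of the farm, and flockmates share feed, water and pasture contaminated by the same oocysts. With 18 animals per flock, the variance is multiplied by 1 + 17ρ, where ρ is the within-flock correlation. This would be negligible only if ρ were around 0.01 or less, and even 0.06 doubles the variance. For an infection as patchy between farms as Toxoplasma, 0.1 to 0.3 is a reasonable rough assumption.

At ρ = 0.2, the variance rises 4.4-fold, making 2,700 animals worth about 610 independent ones. The planned test would then declare an association about 35% of the time when none exists.

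The 44% threshold therefore would not support a claim at the 5% level. Cat-keeping farms would need roughly 48% seropositivity, about eight points higher, or 46% to 49% across the assumed correlations. Detecting an association with 80% power would require a true prevalence near 51%. The sampling can stay as planned, but the analysis should use logistic regression with a flock random intercept or flock-clustered standard errors, with the exact threshold depending on the variation observed between flocks.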